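After an hour in isotopically labelled air, roughly half of a cassava leaf's sedoheptulose bisphosphate signal remains unlabelled. It may be an idle pool or a compound that the spectrometer cannot distinguish. Counting it all exaggerates the photosynthetic supply: an accurate total can still be a poor measure of one part.

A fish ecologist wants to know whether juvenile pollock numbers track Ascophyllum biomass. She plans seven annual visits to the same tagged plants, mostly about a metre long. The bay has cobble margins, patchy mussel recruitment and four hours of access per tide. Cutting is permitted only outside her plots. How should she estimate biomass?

Without harvesting, she must let overall size represent one constituent. Such proxies read high wherever other material gets included. For the customary predictor, length times maximum circumference squared, the matches are:

- The spectrometer peak is the bundle's girth.
- The working metabolite is the seaweed.
- The unlabelled remainder is the mussels within it.

Good mussel years would look like good seaweed years, distorting any relationship with fish.

The shore adds a constraint that the leaf doesn't predict: byssus threads lash shoots together, and untangling them damages the monitored plants. She should therefore give up maximum girth's better fit and measure beneath the tangle, 2–3 cm above the holdfast, along with total length. She should then measure, harvest, clean and weigh about 200 outside plants, fit ln(mass) to ln(length × basal circumference), and sum bias-corrected predictions for each plot.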